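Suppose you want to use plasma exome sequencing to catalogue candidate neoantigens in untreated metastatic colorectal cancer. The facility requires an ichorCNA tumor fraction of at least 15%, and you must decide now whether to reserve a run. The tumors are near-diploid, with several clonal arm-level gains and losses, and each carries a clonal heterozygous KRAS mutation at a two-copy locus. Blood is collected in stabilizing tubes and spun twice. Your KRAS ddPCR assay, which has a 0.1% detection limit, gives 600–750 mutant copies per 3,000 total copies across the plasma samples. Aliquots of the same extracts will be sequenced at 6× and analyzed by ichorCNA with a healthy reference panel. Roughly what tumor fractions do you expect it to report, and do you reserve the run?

The ddPCR gives 600 to 750 mutant copies out of 3,000, which is a mutant allele fraction of 20% to 25%. The mutation is clonal and heterozygous at a two-copy locus, so each tumor genome contributes one mutant and one normal copy. The tumor fraction is therefore twice the allele fraction, or about 40% to 50%.

With only a few dozen copies, sampling could badly distort that estimate. At 3,000, the uncertainty is roughly three percentage points of tumor fraction, and the signal is at least 200 times the detection limit. Loss of the normal allele or mutant amplification would undermine the doubling, but the stated genotype excludes both. Even without doubling, the samples would clear 15%.

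The facility's figure comes from copy number, so a tumor with a flat genome could read low despite abundant DNA. These tumors have several clonal arm-level changes, and a single-copy gain or loss should shift coverage by 20% to 25%. At a tumor fraction of a few percent, such shifts would approach the noise, but here they should be obvious.

Depth is also comfortable. Far below 0.1×, counting noise would become troublesome, whereas by 6× the benefit of extra reads has largely flattened out. The remaining coverage bias is what GC correction and the healthy panel address. Leukocyte DNA could dilute the signal after poor handling, but stabilizing tubes and two spins limit that, and any dilution is already included in the ddPCR result because the extracts are the same.

The software can occasionally choose the wrong ploidy solution. A near-diploid genome with clonal gains and losses gives it good anchors, however, and an error large enough to cross the threshold seems unlikely.

I expect ichorCNA to report roughly 40% to 50%, with individual samples perhaps several points outside that range, and I would reserve the run now. Nothing here warrants an extra experiment before booking. I am fairly sure of the numerical range and very sure that the samples will meet the facility's requirement.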